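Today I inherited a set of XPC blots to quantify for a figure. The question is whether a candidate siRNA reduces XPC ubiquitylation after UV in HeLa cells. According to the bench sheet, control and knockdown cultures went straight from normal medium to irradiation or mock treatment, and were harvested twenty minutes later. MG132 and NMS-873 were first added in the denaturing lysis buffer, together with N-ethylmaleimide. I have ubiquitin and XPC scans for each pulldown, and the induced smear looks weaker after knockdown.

Most people would start by dividing the smear by the recovered XPC and comparing the two siRNAs, and that is right here. The drug names made me pause, because cells exposed to either one before UV can mount a weaker ubiquitylation response, probably for lack of free ubiquitin. Experience with that varies among labs, and I would check it with a vehicle arm if we ever pretreated. These cells met the drugs only as they were lysed, so the response had already taken place with an undisturbed supply.

I'll use unsaturated scans, draw the same smear window in every lane, and subtract local background. Each ubiquitin value gets divided by its XPC value and then by that ratio in the mock-treated control. I'll compare the UV-induced increase between siRNAs across the independent repeats.

If the difference holds, I'll report reduced UV-induced XPC ubiquitylation after knockdown. I still want the usual confirmation of knockdown and a second siRNA or rescue, but the lysis additives give me no reason to repeat the harvest.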